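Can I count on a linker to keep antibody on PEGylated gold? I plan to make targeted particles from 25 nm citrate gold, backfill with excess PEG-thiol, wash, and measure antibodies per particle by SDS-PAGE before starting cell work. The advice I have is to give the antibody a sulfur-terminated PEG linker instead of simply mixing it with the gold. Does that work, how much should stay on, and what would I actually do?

Yes, it works. Expect about half the antibody you add to stay attached, probably through a gold-sulfur bond. Unmodified antibody can be undetectable after the same backfill and wash, even if you add it first, leaving you with little more than PEG-coated gold.

1. React the antibody with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate (OPSS-PEG-SVA) overnight at 4 °C in HEPES-buffered saline, pH 8.6. Use 2.5 linkers per IgG or 20 per single-domain antibody.
2. Combine with bare gold for two hours at 4 °C, at 10 IgGs or 50 single-domain antibodies per particle. Going higher may cause aggregation.
3. Add a large excess of 5 kDa methoxy-PEG-thiol, leave overnight at 4 °C, and wash by centrifugation.
4. Get particle concentration from absorbance at 450 nm, using 1.1 × 10⁹ M⁻¹ cm⁻¹.
5. Strip an aliquot with DTT, heat with SDS at 95 °C for 15 minutes, and spin out the gold. Run the supernatant beside unmodified and PEGylated standards, and divide moles of antibody by moles of particles. Report an empty lane as below your faintest visible standard.

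Labs don't all get the same results, so check your finished particles on a dot blot of the target antigen. To see whether you could skip the linker, adsorb some unmodified antibody and split the batch. Backfill one half with PEG-thiol and stabilize the other with Tween-20. Wash both and blot them alongside antibody-free particles.

If both bind well, plain adsorption is fine. If only the backfilled half fails, extra antibody in its supernatant points to loss rather than masking by PEG, and you could retest with less thiol. If both fail, you could retest with a different adsorption pH and input. Unless an adsorbed batch passes after its final backfill and wash, use the linker and budget twice the antibody you want attached.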